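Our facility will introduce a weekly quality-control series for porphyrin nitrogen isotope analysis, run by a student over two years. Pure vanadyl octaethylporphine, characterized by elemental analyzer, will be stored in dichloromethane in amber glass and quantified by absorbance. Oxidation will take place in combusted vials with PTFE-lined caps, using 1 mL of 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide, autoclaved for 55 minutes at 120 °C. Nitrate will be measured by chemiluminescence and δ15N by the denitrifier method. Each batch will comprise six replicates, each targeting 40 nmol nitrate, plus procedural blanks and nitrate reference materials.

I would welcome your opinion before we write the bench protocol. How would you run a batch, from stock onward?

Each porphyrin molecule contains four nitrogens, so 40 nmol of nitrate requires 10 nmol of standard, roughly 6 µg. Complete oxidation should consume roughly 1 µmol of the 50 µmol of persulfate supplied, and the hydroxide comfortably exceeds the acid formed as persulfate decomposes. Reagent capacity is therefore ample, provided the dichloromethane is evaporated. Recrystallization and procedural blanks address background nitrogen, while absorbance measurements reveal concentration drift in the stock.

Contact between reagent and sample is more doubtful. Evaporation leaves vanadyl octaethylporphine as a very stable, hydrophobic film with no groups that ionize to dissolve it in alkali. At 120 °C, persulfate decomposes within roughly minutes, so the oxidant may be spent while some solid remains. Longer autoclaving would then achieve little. But how much solid is there to get through? Over a square centimeter, this aliquot averages only some 50 nm in thickness, and it faces a fiftyfold excess of oxidant throughout warm-up. A weakly basic recipe could run out of hydroxide along the way, whereas this one still holds about 0.4 M at the end. Near-complete conversion is thus a reasonable working expectation, and the nitrate measurement will test it. Pretreatment, such as irradiation, would add labor and blank without a demonstrated need.

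For each batch, bring the stock to room temperature, measure its absorbance and dry six 10 nmol portions low in the vials, alongside solvent blanks. Add fresh reagent directly, cap, autoclave, and measure nitrate and δ15N as planned. Confirm in the first batch that blank-corrected nitrate is close to 40 nmol and that δ15N matches the elemental analyzer value.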